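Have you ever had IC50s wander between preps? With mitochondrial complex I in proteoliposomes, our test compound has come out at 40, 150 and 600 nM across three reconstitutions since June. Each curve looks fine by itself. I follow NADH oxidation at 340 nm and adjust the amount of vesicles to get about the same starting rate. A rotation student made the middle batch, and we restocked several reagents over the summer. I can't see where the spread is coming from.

My first suspect is the amount of lipid in the cuvette. Matching starting rates means adding more vesicles from a less active prep, and most complex I inhibitors are hydrophobic enough that their concentration in the membrane sets the potency. More lipid then shifts the IC50 up while leaving a perfectly good curve.

Check whether the IC50s track the vesicle volumes in your notes. Then take one batch and repeat the curve with empty vesicles, containing the same Q10 fraction if you use it, added to give three and ten times the lipid. If the IC50 climbs, measure phospholipid by phosphate assay and hold it constant from now on, topping up with empty vesicles.

If it doesn't move, look at quinone next, since variable Q10 incorporation or a new decylquinone stock can shift a competing inhibitor. Measure it by HPLC or absorbance. Also compare total enzyme by NADH:APAD activity, because damaged complex may still bind compound, which matters if its concentration approaches the IC50. Finally, compare old and new inhibitor stocks and lipid lots, and keep any BSA constant.

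Run any surviving batches on one day with fresh dilutions and piericidin A or rotenone alongside, subtracting the insensitive rate. If both inhibitors shift, the preps differ. If the spread vanishes, suspect the earlier stocks or dilutions.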